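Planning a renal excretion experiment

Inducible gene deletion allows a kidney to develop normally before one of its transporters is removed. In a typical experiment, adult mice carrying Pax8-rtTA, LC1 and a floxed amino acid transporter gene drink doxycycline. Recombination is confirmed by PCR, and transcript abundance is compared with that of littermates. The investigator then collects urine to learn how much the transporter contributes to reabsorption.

The customary schedule allows about two weeks for recombination and washout, which overlooks the protein already made. Tubular cells persist, and the cortex may still hold most of a stable transporter when its transcript has nearly vanished. Early collections therefore understate its role.

Plan for five weeks instead. Give both genotypes 2 mg/mL doxycycline in 2% sucrose on days 0–10 and 28–30. Because reserve capacity can conceal a defect, begin isocaloric 18% and 40% casein diets by day 28, in groups induced at the same age. Accustom the animals to metabolic cages on days 32–34, feeding for 16 hours from lights-off. Collect urine for a complete amino acid profile on days 35–36, then plasma and kidneys.

Immunoblot cortical membranes separately from medullary membranes, which may lose the protein sooner. Depletion equals one minus the knockout-to-control ratio of normalized signal, and should approach 90% in cortex.

This schedule derives from a single transporter and is not a proven minimum. Pilot blots at two, four and five weeks establish whether it suits another.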